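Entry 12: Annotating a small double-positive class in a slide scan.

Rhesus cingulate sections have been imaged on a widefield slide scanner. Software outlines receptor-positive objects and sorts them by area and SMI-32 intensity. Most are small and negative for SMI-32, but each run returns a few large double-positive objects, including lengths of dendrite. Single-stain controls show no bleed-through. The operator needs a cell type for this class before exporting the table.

Likely difficulty: A rule equating "large and SMI-32-positive" with "pyramidal" also captures certain multipolar neurons, probably interneurons. If the receptor is restricted to interneurons, they can fill the whole class. Raising the size cutoff will not help, because SMI-32 staining itself increases with size. Their frequency is unknown, so inspect your own objects.

Remedy:

1. Export the class as "undetermined," avoiding even "putative pyramidal."
2. Check whether unmistakable pyramidal cells elsewhere in the scan lack the receptor.
3. Revisit the saved coordinates with a confocal microscope and connect dendrites to somata. Distinguish pyramidal bodies with a dominant trunk toward the pia from cells with several comparable radiating branches. Leave detached processes unassigned.
4. Stain neighboring sections for the receptor and neurogranin under the original receptor conditions. Verify that the large cells remain visible, since faint staining can conceal overlap.

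Annotation: Enter "pyramidal" when shape and neurogranin both support it, "multipolar, probably interneurons" when both point away, and "unresolved" otherwise. Add GAD67 and parvalbumin staining to test interneuron identity, treating absent somatic GAD67 as inconclusive.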